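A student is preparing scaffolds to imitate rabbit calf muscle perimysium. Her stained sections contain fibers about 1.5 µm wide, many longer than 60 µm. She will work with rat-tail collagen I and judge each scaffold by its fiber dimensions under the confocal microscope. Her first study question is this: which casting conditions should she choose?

She should use 8 kDa polyethylene glycol at 100% fractional volume occupancy, approximately 200 mg/mL final, and set the neutralized collagen for an hour at 37 °C.

Second, why not simply gel at 4 °C? Chilling enlarges fibers less than this crowding does, and she needs long, thick bundles.

Third, would a larger polymer help? No. With occupancy unchanged, fibers become shorter and thinner, possibly because viscosity impedes assembly, although uncrowded gels remain finest. These trends have limited supporting evidence, so she should check her scaffolds against the sections.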